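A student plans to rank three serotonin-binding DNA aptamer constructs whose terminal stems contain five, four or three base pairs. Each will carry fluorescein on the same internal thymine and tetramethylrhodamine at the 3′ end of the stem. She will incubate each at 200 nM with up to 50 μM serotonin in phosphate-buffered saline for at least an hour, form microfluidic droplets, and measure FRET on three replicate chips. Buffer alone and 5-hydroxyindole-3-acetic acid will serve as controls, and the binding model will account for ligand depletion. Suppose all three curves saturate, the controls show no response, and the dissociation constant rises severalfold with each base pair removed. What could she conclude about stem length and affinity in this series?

If I imagine this ranking turning out wrong, I look first at the dyes, because neither buffer nor the metabolite control would reveal their effect on folding. Tetramethylrhodamine can stack on a stem end or contact fluorescein, and shortening the stem changes its surroundings. However, all three constructs carry the same dyes at equivalent sites, so much of that contribution is shared. To create this trend, the unshared part would have to reach roughly 0.6–1 kcal/mol at each step, in the same direction twice. That is possible, but losing a base pair readily costs that much and is the simpler explanation. Changes in dye distance or brightness would mainly alter the amplitude, which is fitted separately for each saturating curve.

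I also wonder whether 200 nM aptamer could obscure the tightest constant. A Kd far below that concentration would be imprecise even with depletion modelled, but this would blur differences instead of creating an orderly severalfold progression.

I think she could conclude that shortening the stem from five to four to three base pairs progressively weakens serotonin binding in this labelled series, probably because the binding-competent fold becomes less stable. The five-pair construct binds most tightly, although the absolute constants may differ for unlabelled DNA, and still longer stems need not continue the trend.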